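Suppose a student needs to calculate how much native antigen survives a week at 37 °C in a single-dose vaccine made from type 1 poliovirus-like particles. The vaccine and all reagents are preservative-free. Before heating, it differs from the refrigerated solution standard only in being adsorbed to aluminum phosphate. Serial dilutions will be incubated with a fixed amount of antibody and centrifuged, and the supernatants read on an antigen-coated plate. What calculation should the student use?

The optical density (OD) in this assay reports the antibody that the sample failed to capture. More native antigen leaves less antibody for the plate, so OD falls as concentration rises. The calculation follows in five steps.

First, describe the standard by

OD = bottom + (top − bottom)/(1 + (x/EC50)^slope).

Here x is nominal antigen concentration, top is the signal with no competing antigen, bottom is the signal at saturating antigen, and EC50 is the concentration halfway between them.

Second, let a fraction f of the heated antigen remain native. At nominal concentration x, the sample captures antibody as though it held f × x of standard. Substituting gives

OD = bottom + (top − bottom)/(1 + (f × x/standard EC50)^slope).

Third, notice that this is the original curve with a new midpoint, equal to standard EC50/f. Rearranging gives

percent remaining = 100 × standard EC50/sample EC50.

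A sample that needed twice the nominal concentration to reach the midpoint would therefore retain half its antigen.

Fourth, ask whether the substitution is legitimate. It requires the formulation to leave the plateaus and slope alone. For these particles on aluminum phosphate, 0.005% thimerosal violates that requirement, lowering the top and changing the slope even without heating. Such a vaccine calls for a placebo check and, if there is interference, a trial of an identically formulated reference. The student's vaccine and reagents contain no preservative, however. The only formulation difference is aluminum phosphate, and adsorbed particles give curves comparable to those in solution. The substitution holds.

Fifth, run standard and samples on the same plate, fit all four parameters to the standard, and fit only EC50 for each sample. Apply the ratio above, with the usual replicate and control criteria.

The student should use the existing solution standard as the common curve and report the EC50 ratio as percent native antigen remaining.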